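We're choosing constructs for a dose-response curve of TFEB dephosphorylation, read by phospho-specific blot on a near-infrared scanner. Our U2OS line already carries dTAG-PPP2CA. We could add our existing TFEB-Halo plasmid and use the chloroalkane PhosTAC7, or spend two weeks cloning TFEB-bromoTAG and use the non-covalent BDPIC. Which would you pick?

The two routes look interchangeable, but they grip the measured protein differently. A handle and its ligand can affect how much of a protein survives, and if that effect grows with dose, it draws a convincing curve of its own. Your phospho-signal would fall, and the potency you reported would describe the disappearance of TFEB.

Do the cloning. PhosTAC7 reportedly works on other substrates, but TFEB-Halo becomes progressively fainter under it with no detectable dephosphorylation. Whether covalent attachment is to blame remains open. BDPIC lets the same phosphatase act rapidly on TFEB, which is why success must be demonstrated target by target.

Begin at 100 nM for two hours, then extend the doses in both directions, alongside expression-matched H118Q and tag-only controls. Plot total TFEB over loading control separately from phospho-TFEB over total, and fit the latter only if its decline requires active enzyme.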